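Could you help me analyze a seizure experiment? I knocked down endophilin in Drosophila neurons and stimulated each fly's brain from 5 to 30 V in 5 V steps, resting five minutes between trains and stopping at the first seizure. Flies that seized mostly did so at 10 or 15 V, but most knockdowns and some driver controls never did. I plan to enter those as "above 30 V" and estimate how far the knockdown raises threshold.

Hold off on that estimate. Weak trains can apparently protect against later seizures despite five-minute rests, and more in some genotypes than others. Your non-responders might have seized had you started higher.

1. Randomly split fresh flies of each genotype between your current ladder and one using only 20, 25 and 30 V, which starts above your typical responder's threshold.
2. Keep trains and rests identical. Confirm with single pulses that non-responders still have giant fiber responses.
3. Score the fraction seizing by 30 V, and compare genotypes within each arm using Fisher's exact test.
4. Compare each genotype across arms. Fixed thresholds predict matching fractions, because both ladders end at the same voltage.

Resistance in both arms supports lower baseline susceptibility. Resistance only after the low start points to stimulation history, in which case entering "above 30 V" would inflate the knockdown's threshold. Report low-start responders' voltages separately, as a selected subset.

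The evidence for this protection is thin, and some strains show little or none, so let your own two arms decide.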